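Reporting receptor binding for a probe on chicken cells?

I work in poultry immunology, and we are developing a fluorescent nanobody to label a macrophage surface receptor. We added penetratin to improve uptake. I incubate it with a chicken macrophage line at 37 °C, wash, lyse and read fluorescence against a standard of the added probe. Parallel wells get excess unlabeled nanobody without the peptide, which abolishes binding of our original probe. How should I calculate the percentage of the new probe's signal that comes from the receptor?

A quick subtraction of the competed wells could assign too much signal to your receptor. Once penetratin is attached, free nanobody can reduce binding even on receptor-negative cells, however cleanly it behaves against the original probe. Incomplete competition pushes the answer the other way, so the difference is no guaranteed limit in either direction.

The essential addition is a negative line tested both with and without competitor.

1. Obtain a knockout of your macrophage line if possible, or otherwise a similar chicken line lacking the receptor. Test both lines with probe alone and with probe plus competitor, keeping cell amount, both concentrations, duration and temperature identical.
2. Repeat that layout with the original probe. Look for nearly complete competition on positive cells and hardly any signal on negative cells.
3. Use a cold acid wash to split surface from internalized probe. Convert readings to percent of input per equal cell amount, using standards in matching buffer because fluorescence can depend on pH.
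4. Call the positive line's readings A without competitor and B with it, and the negative line's C and D. Receptor binding is (A − B) − (C − D). Divide by A and multiply by 100 for your percentage, propagating the uncertainty in all four readings.
5. Look at B beside D. Similar values support the calculation. If B is higher, competition may be incomplete or the backgrounds may differ, so run a competitor dilution series on both lines and describe the result as approximate.

When C equals D, you can just use A − B. With no negative line, the most you can claim is "blockable signal." Redo the controls if you switch peptide or stereoisomer.

This approach derives from sparse radiotracer evidence and is unvalidated. Comparing C with D will show whether your probe is affected, provided the negative cells carry no trace receptor.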